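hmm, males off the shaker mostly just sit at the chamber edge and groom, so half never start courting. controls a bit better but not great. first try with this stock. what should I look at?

I'd look at handling and settling time first. Sitting and grooming is typical of recently jostled flies, and weak controls mean the baseline needs fixing before you can judge the shaking.

1. Transfer by gentle aspiration, with no CO2 or cold for at least 24 hours, preferably 48. Give both groups ten minutes in the chamber before introducing the female, but not much longer or deprived males will nap.
2. Check the flies and timing. Use males isolated from eclosion and aged four to seven days, with young virgin females, within three hours of lights-on.
3. Check the chambers. About 10 mm across and 3 to 4 mm deep keeps the pair meeting. They should be clean, evenly lit, near 25°C and at 50 to 60% humidity.
4. Consider the stock. White-eyed and yellow males often court poorly.
5. Tap some shaken males down in a vial. If they climb worse than controls, reduce the shaking strength or duration.

The quickest test is a dozen unshaken males beside a dozen of a reliable wild type such as Canton-S. If both are poor, it's the setup. If only yours are, outcross or change stock. Aim for at least 80% of controls courting within ten minutes, and keep non-starters in the data, since failing to start may be your real effect.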